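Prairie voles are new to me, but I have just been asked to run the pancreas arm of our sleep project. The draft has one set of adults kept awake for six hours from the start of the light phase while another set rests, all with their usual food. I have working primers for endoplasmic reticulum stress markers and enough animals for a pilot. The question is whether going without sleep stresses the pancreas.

The pancreas responds to meals, so I need to know what the procedure does to feeding. In mice, intake may stay level or more than double, and weight can slip by about 5% with food in reach. The picture varies by laboratory, and I can't assume it applies to voles.

My pilot will therefore record food consumed, minus crumbs, and weight at dissection time on two baseline days and the test day. Each vole's baseline mean is its reference.

If the wakeful voles eat more, feeding alone could move my markers. I'd match intake or take food from both sets, while still checking weight for a deficit.

If they get lighter, pair-feeding would match only what goes in. I'd need a third set, undisturbed and fasted, with restriction tuned to the same loss and sleep recorded. Supplementing during deprivation is another option, provided weight holds and resting controls share the diet. Neither control is fully validated.

I'll dissect at one circadian time without refeeding, measure corticosterone, and put most trust in changes that set deprived voles apart from every resting group.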